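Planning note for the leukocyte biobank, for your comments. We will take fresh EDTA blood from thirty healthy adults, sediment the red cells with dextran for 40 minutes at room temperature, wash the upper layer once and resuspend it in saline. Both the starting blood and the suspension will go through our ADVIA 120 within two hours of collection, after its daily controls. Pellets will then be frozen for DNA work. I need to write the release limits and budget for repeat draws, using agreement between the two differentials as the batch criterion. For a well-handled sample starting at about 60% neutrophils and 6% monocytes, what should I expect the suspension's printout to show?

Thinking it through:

The simple expectation is that dextran removes red cells and leaves roughly 60% neutrophils and 6% monocytes. Two hours in EDTA makes ageing a small concern, and one wash should cause only modest selective loss. Sedimentation can shift the proportions somewhat, but I would still expect a suspension dominated by neutrophils.

The release criterion, however, depends on what the ADVIA calls those cells. It classifies them largely by peroxidase staining and light scatter after treatment with detergent and fixative, using chemistry and cluster rules designed for whole blood. Here it receives dextran-exposed, washed cells in saline, with almost no plasma protein and few red cells. That could change how they lyse, fix and stain, and handling can also activate neutrophils. Daily controls would pass regardless, because they do not test this kind of sample.

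Which way would an error go? Monocytes sit next to neutrophils on the plot, with weaker peroxidase staining. Neutrophils that stain less strongly would therefore slide into the monocyte region. Because they outnumber monocytes ten to one, misplacing only a fifth of them would turn 60% and 6% into 48% and 18%. That is illustrative arithmetic, but it shows how a good preparation could fail release, and a repeat draw would fail in the same way while its DNA remained perfectly usable.

My expectation is that the printout may well show falsely low neutrophils and high monocytes, possibly with flags. I am only moderately confident of that direction and cannot predict its size, but I would not assume agreement. Before fixing limits or budgeting redraws, I would compare both printouts from the first five donors with an independent differential, using stained smears or flow cytometry. If the actual composition holds while the ADVIA result shifts, I would release batches on the independent count and would not redraw for analyser disagreement alone.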